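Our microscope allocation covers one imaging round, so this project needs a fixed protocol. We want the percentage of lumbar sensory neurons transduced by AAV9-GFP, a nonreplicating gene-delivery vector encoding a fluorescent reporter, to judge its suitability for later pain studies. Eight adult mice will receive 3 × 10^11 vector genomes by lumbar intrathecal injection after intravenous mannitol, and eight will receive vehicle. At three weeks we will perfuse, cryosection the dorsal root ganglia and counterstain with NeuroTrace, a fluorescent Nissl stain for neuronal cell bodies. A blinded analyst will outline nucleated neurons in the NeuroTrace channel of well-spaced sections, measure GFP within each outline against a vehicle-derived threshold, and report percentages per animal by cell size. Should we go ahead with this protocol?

A dose of 3 × 10^11 genomes enters only about 40 microliters of cerebrospinal fluid. If just a thousandth reached some 100,000 nearby sensory neurons, that would average 3,000 genomes each. Underdelivery seems unlikely, and three weeks is enough for expression, but the most heavily transduced cells could be making a great deal of GFP.

That matters because NeuroTrace mainly labels ribosomal RNA in Nissl substance, which disperses and fades in stressed neurons. Sensory neurons are vulnerable to heavy transgene expression, so the brightest GFP cells could be the hardest to outline. If 60 of 100 neurons were transduced and a third of those were overlooked, you would report 40 of 80, or 50%. In a size class that was 30% transduced, losing half would give 18%. Blinding would not prevent this, and vehicle animals could not reveal it, because they carry no GFP.

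Sampling error is smaller. Counting 500 neurons per mouse gives about two percentage points of error, and even a 15-point spread between injections leaves about five on the mean of eight mice, without a consistent direction. Large nuclei appear in more sections, but reporting by size largely handles that. Autofluorescence is covered by your vehicle threshold, and glow from adjacent fibers or satellite cells should add little when averaged over a whole cell body.

I would go ahead with one change, so that being counted does not depend on Nissl staining alone. Add DAPI and a transmitted-light image to the same imaging round, and have the analyst outline every nucleated neuron from these together with NeuroTrace, keeping GFP hidden. Then overlay GFP and tally any bright, nucleated neurons that were missed or are Nissl-pale, reporting percentages with and without them. I cannot be sure that fading will occur at this dose, but it is plausible enough to cover when you cannot reimage, and stressed neurons would themselves matter for your pain studies.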